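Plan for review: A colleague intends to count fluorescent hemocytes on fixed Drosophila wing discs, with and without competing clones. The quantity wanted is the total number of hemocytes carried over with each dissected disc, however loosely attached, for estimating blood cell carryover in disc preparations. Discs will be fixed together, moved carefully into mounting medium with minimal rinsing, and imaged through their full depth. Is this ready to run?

Yes. Extra washes matter when the aim is to compare retention. There, three or four gentle ones clear most hemocytes from wildtype discs while competing discs keep more, although labs report different outcomes and anyone making that comparison should check with a wash series. This plan asks for every attached cell, including the loose ones. Any hemocyte rinsed away would be an undercount, whatever holds the others in place. Allow enough discs for the wide spread in unwashed counts, handle both groups alike, and go ahead with minimal rinsing.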